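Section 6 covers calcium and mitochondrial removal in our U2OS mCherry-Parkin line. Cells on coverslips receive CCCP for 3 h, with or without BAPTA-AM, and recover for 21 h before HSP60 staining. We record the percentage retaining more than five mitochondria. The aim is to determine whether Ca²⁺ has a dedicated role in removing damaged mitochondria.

1. Titrate BAPTA-AM at 2.5, 5 and 10 µM beside vehicle. The customary 10 µM can shut down general autophagy, preserving HSP60 for reasons unrelated to mitochondrial selection.
2. Load blotting wells exactly like the coverslips, so that both assays reflect the same exposure.
3. Run every dose with and without CCCP, each with and without bafilomycin A1 (200 nM, about 2 h). Blocking degradation reveals how much LC3-II was being turned over.
4. Blot and normalize LC3-II for loading. Take the increase caused by bafilomycin as flux, because band intensity alone confuses production with accumulation.
5. Interpret coverslips only at doses with near-vehicle flux. This is the decisive step: if none of those doses inhibits clearance, chelation has not shown a dedicated role. Try 5 µM first, but verify it with replicates, since its limited support comes from RPE1 cells.
6. Corroborate a positive result by silencing the mitochondrial Ca²⁺ uniporter or all three IP3 receptors, because preserved flux does not rule out other drug effects.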